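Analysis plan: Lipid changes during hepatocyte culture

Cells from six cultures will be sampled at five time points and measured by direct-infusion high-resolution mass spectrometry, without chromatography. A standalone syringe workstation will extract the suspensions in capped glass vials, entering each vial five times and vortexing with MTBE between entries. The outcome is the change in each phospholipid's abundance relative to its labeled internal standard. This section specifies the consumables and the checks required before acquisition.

Extraction vials will be closed with unbacked PTFE discs. Conventional PTFE/silicone septa are excluded because repeated entries crack the inert layer and allow MTBE to extract the backing. During infusion, the released polysiloxanes would enter the source together with all the lipids and could suppress their ionization. Subtracting a blank afterward would not restore lost signal.

The workstation will carry a point style 5 needle, which has a conical tip and a side port. Blunt needles can core the discs, and conical needles with a bottom opening can still clog.

Since the discs cannot reseal, standards will be added before extraction, and vials will wait at approximately 4°C for as little time as possible. Pierced vials will not be used for storage.

A roughly hundredfold drop in polysiloxane intensity is anticipated, but that expectation rests on one LC-MS platform. To verify it here, blanks with each closure will undergo all five entries and all mixing steps, and spectra will be examined for peaks 74.019 Da apart. Vials will also be inspected for debris and leaks and weighed across the longest wait. Recovery, linearity, precision, and carryover will then be assessed.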